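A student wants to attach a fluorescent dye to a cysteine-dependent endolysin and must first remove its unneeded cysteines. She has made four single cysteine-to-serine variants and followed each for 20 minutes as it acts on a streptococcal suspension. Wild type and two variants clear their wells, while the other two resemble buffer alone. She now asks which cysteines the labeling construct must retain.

**1. Do the flat traces identify two essential cysteines?**

No. They show only that no lysis was detected within 20 minutes at that dose. An impaired endolysin can lag for over an hour, then lyse rapidly and eventually kill about as well as wild type.

**2. What should she measure before designing the construct?**

She should record for at least three hours, and longer if curves have not leveled off, using equal enzyme concentrations with and without 10 mM dithiothreitol. Each buffer needs enzyme-free cells. Three hours rests on limited evidence, so the slowest curve decides when to stop. Viable counts against time-matched controls at one and three hours will show whether killing is merely delayed.

**3. How do those measurements guide her choice?**

After correcting for control decay, she fits completed curves to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper and lower plateaus A1 and A2, midpoint t0 and width τ. She compares lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), separately with wild type. A cysteine whose replacement only delays lysis is not essential, although she may keep it if speed matters.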